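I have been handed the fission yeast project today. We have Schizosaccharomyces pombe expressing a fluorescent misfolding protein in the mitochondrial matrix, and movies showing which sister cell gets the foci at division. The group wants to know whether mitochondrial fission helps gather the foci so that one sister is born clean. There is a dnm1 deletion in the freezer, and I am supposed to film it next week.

That strain alone could fool me. In budding yeast, unopposed fusion makes nets that collect aggregates, so losing fission can look harmless or even helpful. I need tubules without fission. I will delete fzo1 in the dnm1Δ background, then compare clustering and inheritance with wild type. Separately, I will remove the Mgm1 counterpart from dnm1Δ, which may interrupt the matrix and expose any clustering through it. Both doubles lose fusion too, so my claim can only concern remodeling. None of this is assured in pombe, so I will image each strain's mitochondrial shape first.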